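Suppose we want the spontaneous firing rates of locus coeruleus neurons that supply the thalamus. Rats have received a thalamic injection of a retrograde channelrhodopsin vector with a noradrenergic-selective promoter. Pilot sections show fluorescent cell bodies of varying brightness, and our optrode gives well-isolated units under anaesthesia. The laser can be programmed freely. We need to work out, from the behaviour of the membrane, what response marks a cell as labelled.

The usual approach accepts only prompt, tightly timed spikes after brief flashes. Here it selects for strong expression and misses roughly a third to a half of light-excited neurons.

To see why, model the cell as a resistance R with time constant τ. Photocurrent I changes its voltage according to τ dV/dt = IR − V, giving V = IR(1 − exp(−t/τ)). Setting V equal to the distance to threshold, ΔV, yields

latency = −τ ln(1 − ΔV/(IR)).

For τ = 36 ms, R = 220 MΩ and ΔV = 10 mV, latency is 13 ms at 150 pA and 86 ms at 50 pA. Its sensitivity to starting voltage is τ/(IR − ΔV), so small currents also magnify jitter. Timing thus largely measures photocurrent.

Could a late spike instead be synaptic? That requires excitation from labelled neighbours, and noradrenergic cells appear to deliver inhibition. A unit excited only by 0.1–1 s pulses should therefore count as tagged. Pilot these settings, then fix them.

1. Collect two minutes of baseline, checking for broad spikes and a burst then pause after contralateral hindpaw pinch. Search with light for silent cells.
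2. Present ten to twenty 1 s blue pulses near 20 mW, 15–20 s apart, waiting longer if recovery is incomplete.
3. Tag units with matching evoked and spontaneous waveforms and a consistent rise over the preceding second (paired permutation test, p < 0.01).
4. Mark unchanged or inhibited units untagged if nearby responses prove illumination. Only poor isolation, inconsistency or doubtful light delivery makes a unit ambiguous.
5. Present twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. Describe latency, jitter and spike probability without changing labels.
6. Confirm that expression is limited to dopamine β-hydroxylase-positive cells, and test opsin-free rats for light artefacts.

The argument against synaptic excitation rests on slices from young rats, and results differ between laboratories. Test it by seeking antidromic collisions from the thalamus in slow responders.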